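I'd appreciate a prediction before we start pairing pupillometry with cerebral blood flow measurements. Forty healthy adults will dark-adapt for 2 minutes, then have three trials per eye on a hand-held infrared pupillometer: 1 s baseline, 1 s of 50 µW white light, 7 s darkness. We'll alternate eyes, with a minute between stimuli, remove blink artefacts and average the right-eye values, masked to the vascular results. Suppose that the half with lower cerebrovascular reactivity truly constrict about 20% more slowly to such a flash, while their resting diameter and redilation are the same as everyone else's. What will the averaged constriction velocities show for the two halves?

Each flash does more than trigger the response being recorded. It also constricts the other pupil through the consensual reflex, so alternating eyes gives each iris one minute of rest, although each retina gets two. Incomplete recovery would leave later trials starting from a smaller diameter, which tends to lower constriction velocity. However, after a modest one-second white flash, most redilation takes only several seconds, and any lingering melanopsin-driven constriction should be slight by a minute. To erase a 20% difference, carryover would have to slow the faster half by about a fifth while sparing the slower half. With equal resting diameters and redilation, that is implausible.

The dark period also has a second effect. Two minutes lets the pupil largely dilate, but retinal sensitivity continues to rise during testing, with each flash setting it back a little. Responses may therefore drift between trials, but the same schedule produces much the same drift in both halves.

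The remaining steps do little beyond their intended jobs. The infrared illumination barely stimulates the photoreceptors, and the eyecup rests around the orbit without touching the globe. Blink removal discards corrupted data with no evident reason to favour either half, and averaging right-eye values preserves a proportional difference.

The lower-reactivity half should therefore show an averaged constriction velocity about 20% lower, with similar baseline diameter and redilation. As a rough illustration, if the higher-reactivity half averages 3.0 mm/s, the lower half should average about 2.4 mm/s.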